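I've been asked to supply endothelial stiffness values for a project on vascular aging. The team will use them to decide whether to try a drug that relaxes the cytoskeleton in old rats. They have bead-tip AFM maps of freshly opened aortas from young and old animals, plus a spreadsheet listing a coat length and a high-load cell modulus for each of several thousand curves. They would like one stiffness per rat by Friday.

The drug decision depends on which sites carried glycocalyx. Excised vessels have bare stretches, where the deep fit can read several times stiffer, probably because of nuclei, and the fitted coat length is spurious. Old rats could seem to have stiffer cells simply through having less coverage.

I need the raw curves back, including any rejected for lacking a modulus plateau. I'll cluster log deep modulus against log length with a two-component Gaussian mixture, taking the best of many initializations. In the long, soft, covered class, the deep modulus describes the cell. In the short, stiff, bare class, I'll drop the length and refit near contact with F = (16/9)E√R δ^(3/2), where R is bead radius and δ is indentation.

Each rat gets two geometric mean moduli, a covered fraction and a length from covered sites alone. If only the fraction changes, these data give little reason to target the cytoskeleton.

These labels haven't been confirmed by staining, so before Friday I'll verify that the clusters separate and form spatial patches.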